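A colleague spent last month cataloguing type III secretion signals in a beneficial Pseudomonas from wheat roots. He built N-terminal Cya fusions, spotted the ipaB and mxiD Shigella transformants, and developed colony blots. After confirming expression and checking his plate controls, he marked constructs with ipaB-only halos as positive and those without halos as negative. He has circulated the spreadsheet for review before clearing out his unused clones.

Halos appear only where enough exported reporter collects around a colony to be seen. A blank surround can therefore come from either a secreted or a retained fusion, and confirming expression does not distinguish them. His positives stand, but his negatives are premature.

He should keep those clones and retest them all in exponential liquid cultures of both strains. Pellets and supernatants, the latter concentrated about 25-fold relative to the former, should be blotted for Cya. Every construct also needs cAMP receptor protein retained in the pellet and IpaD present in the ipaB supernatant.

Simply counting supernatant bands would introduce another error, because very abundant fusions can leave traces. He should compare (S/c)/(S/c + P) with values for known secreted and retained fusions, as no validated threshold exists. S and P denote unsaturated supernatant and pellet intensities, and c denotes their ratio of loaded culture volumes.

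Clear release confined to ipaB earns a positive. An expressed fusion showing nothing, or only such a trace, earns a negative. Failed expression, failed controls or mxiD release leaves it unresolved.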